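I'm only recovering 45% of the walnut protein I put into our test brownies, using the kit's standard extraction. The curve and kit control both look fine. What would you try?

I'd first add skimmed milk powder to the extraction, because cocoa polyphenols bind protein and are a common cause of low recovery. Try 1 g per 1 g of sample, added before the buffer, after checking that the powder reads blank. Fish gelatine with PVP is a good alternative, especially if the extracts will also be tested for milk.

To find where the loss occurs, run these together in duplicate, with and without the additive and at the same walnut level:

1. Test your walnut material alone. If it reads low, check the calculation first. Many kits report whole walnut, which is only about 15% protein, and your material may also respond differently from the calibrator.
2. Spike a blank baked brownie just before extraction. Low recovery here points to cocoa or fat.
3. Compare your spiked raw batter with the baked brownie, correcting for water loss. A drop only after baking means heat has made the protein less soluble or less recognisable.
4. Spike a finished blank extract. If that reads low, the matrix is interfering in the wells, so dilute a further two to five times if sensitivity allows.

If extraction is the problem, grind the brownie finely while frozen, use prewarmed buffer (usually 60 °C, if the kit permits) and try doubling both the buffer volume and the shaking time. Spin it cold and sample from beneath the fat layer. If replicates scatter widely, improve the mixing by dispersing finely ground walnut through the flour first.

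If baking is responsible, milk powder won't bring it all back. Ask the manufacturer about an extraction for processed foods, or try a kit validated on baked goods. Only use SDS or reducing agents if the kit is designed to tolerate them.

The usual target is 50 to 150%, so you aren't far off. A consistent 45% in a baked sample can still be usable if you document it and allow for it in your reporting limit and decisions. Recovery from baked food may be lower at trace levels, though, so before using it as a correction factor, check that it holds in brownies baked with walnut at about half, one and two times your decision level.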